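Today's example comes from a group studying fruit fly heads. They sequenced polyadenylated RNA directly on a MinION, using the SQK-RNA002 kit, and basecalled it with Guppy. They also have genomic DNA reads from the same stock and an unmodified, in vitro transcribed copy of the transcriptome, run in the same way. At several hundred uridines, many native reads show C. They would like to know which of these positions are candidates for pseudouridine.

When would those C calls be a poor guide? On RNA004, where basecalling largely removes the miscall, so that demanding it throws away real sites. But look at the kit. These are RNA002 reads, in which U-to-C miscalling is the established signal, so we proceed as usual. Remove genomic variants, calculate C/(C + U) at well-covered positions, and keep those clearly above the unmodified copy. Labs report mixed results on how the signal behaves across chemistries, so check a few known pseudouridines in your own run before trusting the list.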